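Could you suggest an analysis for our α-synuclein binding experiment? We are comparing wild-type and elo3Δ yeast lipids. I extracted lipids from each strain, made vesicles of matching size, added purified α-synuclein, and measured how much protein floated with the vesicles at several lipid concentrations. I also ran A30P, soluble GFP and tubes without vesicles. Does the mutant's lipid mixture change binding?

Your controls suit this question. In living yeast, disrupted sphingolipid synthesis can drive even inert membrane-anchored GFP into puncta and make it toxic, so cellular claims of specificity need that control. You added purified protein to vesicles, which leaves no trafficking to disturb.

Go ahead and divide floated protein by total protein, subtract the fraction floating without vesicles, and plot the result against lipid concentration. Compare the concentrations giving half-maximal binding across independent lipid preparations. Use soluble GFP to check carryover and A30P as your weaker-binding reference.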